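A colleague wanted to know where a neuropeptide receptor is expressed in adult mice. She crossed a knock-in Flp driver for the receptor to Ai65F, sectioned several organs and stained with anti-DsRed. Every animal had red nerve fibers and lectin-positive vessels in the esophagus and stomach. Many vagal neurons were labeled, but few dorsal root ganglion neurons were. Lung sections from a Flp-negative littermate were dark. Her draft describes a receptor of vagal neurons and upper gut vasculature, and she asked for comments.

The vascular claim should wait. Ai65F has its own promoter and can make real tdTomato in gut, bladder and tracheal vessels without Flp. This background recurs across animals and stains with anti-DsRed, and a dark lung cannot clear the stomach.

She should image esophagus, stomach and every other mapped tissue from reporter-only mice, matching reporter copy number, staining and exposure. Evidence for this background is limited and qualitative, so her own controls must decide. She should compare each cell type separately, since nerves may require Flp while adjacent vessels do not. Labeling shared by both genotypes comes off the map, and claiming expression there would take independent evidence such as in situ hybridization. Only Flp-dependent label warrants discussion of current or developmental expression.

The apparent vagal preference also needs checking, because one cross can report well in one ganglion and miss most expressing cells in another. In each, she should assay transcripts or agonist responses in labeled and unlabeled neurons, then divide double-positive cells by all assay-positive cells. Where that fraction is low, dark neurons do not establish absence.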